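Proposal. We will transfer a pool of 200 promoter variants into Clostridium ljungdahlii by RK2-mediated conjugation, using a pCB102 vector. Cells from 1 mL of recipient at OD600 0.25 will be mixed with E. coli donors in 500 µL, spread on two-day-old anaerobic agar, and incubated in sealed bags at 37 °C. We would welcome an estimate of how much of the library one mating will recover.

Review. Coverage here rests on rare encounters between cells lying in a film of liquid. Where an exchange requires sustained contact, such a film probably lets the participants separate before they finish. Your agar is too new to absorb much, and the bag will keep the remaining water in place. You also have few recipients, given that a good mating converts only about two per million. I would expect a handful of colonies at best, with most variants missing. Their absence could easily be misread as evidence that those promoters are poorly tolerated.

Please revise the method to treat moisture as a major determinant of yield. Use rich, antibiotic-free 1.5% agar aged for two weeks and made anaerobic. Harvest about 40 mL of each partner, combine the cells in as near 100 µL as practical, and let the spread dry completely during 12–20 hours without a bag. The evidence for drying comes from one strain in one laboratory, so measure your own yield in a pilot, then pool enough matings to collect several times more colonies than variants.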